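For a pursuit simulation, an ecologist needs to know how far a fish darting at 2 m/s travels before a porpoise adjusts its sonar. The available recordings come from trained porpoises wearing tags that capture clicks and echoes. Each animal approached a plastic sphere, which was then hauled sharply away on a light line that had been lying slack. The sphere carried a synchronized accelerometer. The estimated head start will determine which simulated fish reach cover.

An echo reveals a sphere's distance but almost nothing about its orientation. An accelerometer responds to jolts and tilting as well as to travel. Hauling a slack line therefore registers on the sensor first, as the line tightens and the tie point swings round, and only later in the echo.

The head start is D = uL, for fish speed u and latency L. Counting from a sensor that leads by d gives u(L + d). Both L and d can be around 0.1 s, so a head start of 0.2 m would become 0.4 m, letting too many fish escape. Integrating acceleration cannot reliably repair this, since tilting introduces gravity.

Range changes at the target's speed minus the porpoise's. It falls during approach and rises once the target is faster, tracing a V whose apex provides the zero. The procedure follows from this.

1. Filter the sound to 100–250 kHz and compute its Hilbert envelope. Draw each post-click segment in decibels at its click time, as wide as its click interval, with range equal to half the delay times sound speed.
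2. Select sharp, unobscured Vs and assign zero to each apex.
3. Divide the 500 ms on either side into 50 ms bins, and find the fraction of click-interval changes that are increases.
4. Generate chance levels from 1,000 random pairings, transferring one trial's delay between buzz start and zero to another's buzz. The earliest bin after zero that exceeds chance gives L, and hence D.
5. Express pull strength as root-mean-square acceleration, without gravity, across 500 ms from the first transient. Hard pulls tend to hasten large responses, so D describes fast escapes.

The porpoise's unawareness during d is inferred. Measure d on this rig and confirm that echo level and slope remain nearly constant. Because translation precedes the apex, D may also be too small. If turns are rounded or responses come at or before zero, rerun the simulation with latency from the first slope change. Prey that never outrun the porpoise produce no V and must be timed from the first abrupt slope change.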